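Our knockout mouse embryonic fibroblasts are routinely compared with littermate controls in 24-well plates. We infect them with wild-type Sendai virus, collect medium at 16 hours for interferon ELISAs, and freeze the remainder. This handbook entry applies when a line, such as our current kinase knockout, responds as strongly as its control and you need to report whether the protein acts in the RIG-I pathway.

1. **Record only what was tested.** Write "interferon secretion unchanged", give the virus, dose and time, and leave the pathway role open. Our routine assay catches MAVS loss but may pass a line with a partial defect.

2. **Broaden the stimuli.** Give this step priority. Infect parallel wells with wild-type and established C- or V-deficient Sendai under identical conditions, because strains lacking these interferon antagonists can uncover a hidden loss. Include Newcastle disease virus as an unrelated trigger, and transfect in vitro-transcribed double-stranded RNA to exclude viral proteins. Transfect long poly I:C to examine MDA5.

3. **Assay IL-6 with IFNα and IFNβ.** Begin with the frozen remainder, since IL-6 may be low even where interferon was normal. Verify an NF-κB defect by DNA binding or IκBα transcripts, and score it separately.

4. **Examine both IRF3 and IRF7.** Intact IRF3 dimers do not clear the line. Follow the IRF7-dependent IFNα subtypes, those other than α4, by qPCR. Take early samples and matching medium, because the transcript gap can change direction by 24 hours.

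5. **Normalise phospho-IRF7 to the starting pool.** Express IRF7 equally in both genotypes, as resting levels are low. Divide each phospho-IRF7 value by total IRF7 at time zero. Later totals shrink through degradation and would inflate the ratio.

6. **Add the protein back.** Test rescue with a stimulus that revealed the defect, to tie it to the gene. Compare viral replication too, to learn whether control of infection suffers.

7. **Interpret the whole panel.** Rescued defects with several stimuli outweigh the original negative, and leftover interferon suggests a parallel route. An entirely normal panel supports dispensability in these cells without excluding redundancy.

These precautions rest on sparsely repeated work with TRAF6. We do not know how common masking is, so keep the wild-type wells to check for it in each line.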